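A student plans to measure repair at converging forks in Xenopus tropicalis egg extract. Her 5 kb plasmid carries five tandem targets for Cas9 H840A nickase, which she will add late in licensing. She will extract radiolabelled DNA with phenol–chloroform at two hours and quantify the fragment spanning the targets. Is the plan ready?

The design repeats an initiating event on a substrate that must afterwards recover. Such repetition can cost more in recovery than it gains in initiation. In bacterial mating, for example, surplus DNA donors can yield fewer edited cells, because recipients die from repeated engagement. Here the nickases are the donors and the plasmid is the recipient, so a competent extract could appear unable to repair.

In the standard Xenopus system, five tandem targets suppress the completion that one permits, probably because Cas9 remains attached. Suspect this in her extract too, and check before committing. She should run a single-target plasmid alongside, in about six replicates with a nuclease-dead control, and measure each collapsed fraction, f. Only a signal above 1 − f/2 of control counts as repair.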